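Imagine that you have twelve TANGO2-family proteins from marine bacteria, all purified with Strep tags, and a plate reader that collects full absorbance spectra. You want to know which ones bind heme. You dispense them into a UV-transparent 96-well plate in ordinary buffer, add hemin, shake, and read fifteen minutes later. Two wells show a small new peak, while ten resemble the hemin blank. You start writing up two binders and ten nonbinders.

What have those ten wells really told you? Only that nothing showed up quickly with ferric heme. In this family, you can wait more than four hours for a Soret peak, and the reductant DTT can both shorten the wait and raise the peak. Moving from a cuvette to a plate changes none of that chemistry, and neither does reading more concentrations at fifteen minutes.

So let's redesign the plate around time and reductant. Every protein goes in at 10 µM, in 50 mM Tris-HCl at pH 7.9 with 150 mM NaCl. Half its wells receive 5 mM fresh DTT. For both conditions, include buffer alone, protein alone, hemin alone and a known nonbinder with hemin. Why keep the controls on the same plate? Because DTT can change heme in air, and your background has to grow old with your samples.

Start the reactions with 10 µM hemin from a fresh DMSO solution. Match the volumes, since volume sets your path length, and cover the plate against evaporation. Leave it in the dark at 20 °C, reading 300 to 600 nm at the start, after half an hour, and hourly until hour six.

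Now correct for buffer, take away both single-component spectra, and plot the signal near 412 nm against time. Our expectations about speed lean heavily on one bacterial protein, so find each candidate's own plateau.

Then you can titrate. Use separate wells from 0 to 30 µM hemin, with that waiting time and the better condition. Your apparent Kd comes from ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P). Here P is total protein, H is total heme, and S is P + H + Kd.

Confirm your hits by tryptophan quenching, allowing for heme's absorbance, and give stubborn negatives a try with anaerobic dithionite. Finally, don't claim a preference for ferrous heme just because DTT helped. It might also be reducing cysteines or coordinating the iron.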